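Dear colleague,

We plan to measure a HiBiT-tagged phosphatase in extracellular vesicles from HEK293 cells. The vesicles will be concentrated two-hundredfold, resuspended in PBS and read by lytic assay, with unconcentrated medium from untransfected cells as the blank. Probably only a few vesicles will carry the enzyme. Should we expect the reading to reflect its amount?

Dear colleague,

Your sample and blank differ by a heavy load of vesicles as well as by the tag. When a control drops the vehicle along with the feature under test, that feature inherits the vehicle's effects. In prime editing, merely bringing the DNA-nicking enzyme to a reporter gene can lower its protein, for unknown reasons, so comparison with an untargeted enzyme overstates editing.

Here, any light due to the vesicles would be counted as phosphatase, and I suspect your estimate could run high. Untagged MMLV/VSV-G virus-like particles give lytic HiBiT signal that buffer and untransfected medium miss, so scarce cargo must be judged against matched untagged particles. Whether your vesicles behave similarly needs testing.

Make about three independent preparations with untagged phosphatase, concentrated identically. Count the vesicles and read equal numbers on one plate. If the untagged ones match buffer, your blank was adequate. Otherwise, subtract their signal, and claim detection only when the remainder exceeds three of their standard deviations.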